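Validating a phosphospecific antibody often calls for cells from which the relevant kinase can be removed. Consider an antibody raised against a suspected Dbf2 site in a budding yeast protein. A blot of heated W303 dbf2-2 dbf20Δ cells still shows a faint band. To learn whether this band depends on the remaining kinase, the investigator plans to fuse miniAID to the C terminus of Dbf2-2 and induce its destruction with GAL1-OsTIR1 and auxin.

The order of construction decides whether this strain can exist. Direct tagging is lethal even without induction, because it further impairs the cell's sole, weakened source of an essential activity. One repeat is lethal just as three are. First introduce CDC14-TAB6-1, a dominant allele that partly bypasses Dbf2 by loosening the nucleolar anchoring of Cdc14. Then add 3×miniAID at 25°C. The resulting cells grow efficiently, yet stop proliferating on galactose plus auxin. Because deregulated Cdc14 can itself change phosphorylation, every strain compared on the blot must carry the bypass.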